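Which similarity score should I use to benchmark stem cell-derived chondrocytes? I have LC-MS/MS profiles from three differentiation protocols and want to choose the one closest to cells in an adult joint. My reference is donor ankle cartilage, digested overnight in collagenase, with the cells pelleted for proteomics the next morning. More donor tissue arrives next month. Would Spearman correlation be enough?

Your reference cells spent a night alive in collagenase, so any score could reward resemblance to isolation stress. Rebuild the reference first. Put next month's fresh cartilage fragments in 0.1% paraformaldehyde for 2 hours at 4°C, rinse in PBS, and only then digest with pronase and collagenase. Cells still come free, and you can expect roughly 7,000 quantifiable proteins. Hurrying or blocking translation leaves signaling and degradation running, which drains short-lived proteins. Then correlate each protocol with the new reference, treating it as an approximation of cells in the joint.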